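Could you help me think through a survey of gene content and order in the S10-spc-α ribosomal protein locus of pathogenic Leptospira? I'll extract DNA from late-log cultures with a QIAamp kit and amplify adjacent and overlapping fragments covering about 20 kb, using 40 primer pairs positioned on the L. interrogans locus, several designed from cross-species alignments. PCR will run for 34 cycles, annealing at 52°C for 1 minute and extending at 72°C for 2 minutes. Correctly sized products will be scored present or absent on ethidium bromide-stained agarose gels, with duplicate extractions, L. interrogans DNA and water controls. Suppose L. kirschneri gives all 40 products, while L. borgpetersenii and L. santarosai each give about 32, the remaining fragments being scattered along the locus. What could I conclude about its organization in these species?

Let's start with what a band requires. Both primers must bind, face each other and lie close enough together. Forty fragments across 20 kb means one roughly every 500 bp, with overlaps making them longer. Two minutes lets Taq copy about 2 kb, so extension should only limit unusually long products. Thirty-four cycles is ample, and 32 successes argue against poor DNA.

Now let's estimate primer mismatch. Suppose the more distant species differ from L. interrogans at roughly 10% of these positions. A 20-base primer then carries about two mismatches. Annealing at 52°C forgives many internal ones, but those at the 3′ end can block extension. If just one or two positions per primer are critical, we lose roughly 20 to 35% of pairs, and fewer where we designed from alignments. We are missing eight of 40, or 20%, so ordinary divergence can explain them all. The closer relative, L. kirschneri, giving every product fits too. Duplicate extractions would simply repeat the same mismatches, while the L. interrogans control would still work.

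Let's set real structural change beside that. A deletion should remove a cluster of neighboring products, and an inversion should remove every product spanning its breakpoints. Scattered failures would need several separate events in a strongly conserved operon of mostly essential genes, which is much less likely.

We can conclude that L. kirschneri shares the L. interrogans organization at gel resolution, and that the other two species very probably do as well. Their correctly sized products support conserved order and spacing wherever they overlap, but the blanks should be scored as "not amplified," since they do not demonstrate missing or rearranged genes. Some gaps may already be bridged by successful fragments. For the rest, we should pair working primers from either side, lengthen the extension if needed, and sequence the products before claiming complete conservation.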